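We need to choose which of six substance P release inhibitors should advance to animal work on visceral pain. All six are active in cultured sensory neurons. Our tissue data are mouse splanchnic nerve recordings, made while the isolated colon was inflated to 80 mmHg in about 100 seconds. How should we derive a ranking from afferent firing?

Most people would rank the existing percentage inhibitions. But write firing as R = M + P, with M mechanical and P peptide-dependent. Removing a fraction f of P gives inhibition fP/(M + P). Brief ramps leave P undetectable, so that ranking reflects noise.

Instead, record two 40 mmHg references, treat, and fill at 1 mL/h to 120 mmHg over about 10 minutes. Inhibition can now reach roughly a third. Divide evoked firing by the second reference's peak increase, and rank curve areas against vehicle. Evidence is limited, so verify P with 10 µM aprepitant.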